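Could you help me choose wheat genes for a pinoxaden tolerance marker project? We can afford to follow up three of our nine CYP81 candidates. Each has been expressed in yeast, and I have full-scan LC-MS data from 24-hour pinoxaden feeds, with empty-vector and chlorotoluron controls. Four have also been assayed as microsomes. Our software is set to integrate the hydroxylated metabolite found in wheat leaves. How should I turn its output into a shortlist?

The usual shortcut is to rank genes by the leaf metabolite, but that could discard your best candidates. In day-long cultures, this benzylic alcohol can vanish into the carboxylic acid. That last oxidation is effectively irreversible, so yeast reductases cannot be trusted to preserve the alcohol.

First, reprocess the files with the acid, [M+H]+ 347.160, as your main target. It lies 29.974 Da above de-esterified pinoxaden. Include 333.181 and 331.165 for the alcohol and aldehyde. Keep weak peaks if they exceed empty vector and their identity holds up by MS/MS or a standard.

Next, fill the gaps before dropping any gene. Check the culture data for every microsomal negative, and prepare microsomes for every culture negative, even those that oxidized chlorotoluron. Each format can overlook activity that the other detects. If they disagree, equalize the doses and measure uptake.

Then shortlist from enzymes with confirmed turnover in either format. Culture peak areas cannot rank specific activity, which requires microsomes with quantified P450. Finally, verify your choices in wheat. The acid prediction has a narrow basis in yeast and does not establish which metabolite dominates in leaves.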